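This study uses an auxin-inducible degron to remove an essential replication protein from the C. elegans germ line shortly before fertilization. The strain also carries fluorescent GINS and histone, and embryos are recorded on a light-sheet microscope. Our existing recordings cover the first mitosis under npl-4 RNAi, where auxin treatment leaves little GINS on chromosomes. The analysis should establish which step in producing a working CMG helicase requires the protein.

Primary endpoint. We will score GINS on the female pronuclear chromosomes immediately after meiosis II. The mitotic recordings cannot assign the step, since blocking either assembly or activation can remove that signal, however the protein is depleted.

Acquisition. New recordings will omit npl-4 RNAi and run from meiotic exit through decondensation. Any that begin at pronuclear migration will be excluded as too late. We will verify degradation.

Measurement. We will record time to decondensation and the ratio of chromosomal to nucleoplasmic GINS. Unwinding drives decondensation, so both defects extend the period in which bound protein stands out. Thresholds will come from embryos without auxin, dnsn-1 RNAi embryos (defective assembly) and mcm-10 deletion embryos (delayed activation).

Decision rule. A delay with GINS retained will be provisionally classed as failed activation, pending detection of chromosomal CDC-45. A delay without chromosomal GINS will be classed as failed assembly if licensing and nuclear GINS are intact.

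Limits. Normal timing could reflect residual protein or redundancy. An assembly defect would conceal any additional role in activation.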